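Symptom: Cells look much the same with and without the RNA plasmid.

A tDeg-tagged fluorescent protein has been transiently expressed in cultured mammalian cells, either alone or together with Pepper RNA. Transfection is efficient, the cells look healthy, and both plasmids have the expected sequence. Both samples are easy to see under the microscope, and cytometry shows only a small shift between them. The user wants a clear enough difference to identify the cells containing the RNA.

Likely cause: Too much reporter is being made. Darkness depends on continual removal of unbound protein, and excess production appears to overwhelm that removal. Avoiding full CMV is no guarantee, because EFS can also be too strong in transiently transfected HEK293T cells. Adding Pepper or lowering detector gain will not clear the accumulated protein.

Remedy:

1. Change the promoter, which is the most important correction. Try UbC first, with miniCMV alongside. In HEK293T cells, both should leave controls almost dark. UbC can give contrast near tenfold, compared with about twofold for EFS. The weaker miniCMV sacrifices some signal. If you cannot replace EFS, try less reporter DNA, although this may not be enough.

2. Run paired wells, with and without aptamer, for every construct. Hold aptamer expression comparable and read them at your planned time point.

3. Divide the cytometry mean of each aptamer sample by that of its partner. Record any autofluorescence subtraction, as it increases the result. Among constructs with a nearly dark control and workable signal, keep the one with the largest ratio.

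4. Confirm that the degron works. Fluorescence should be roughly 90% below that of an untagged reporter with the same promoter, and should partly recover with the proteasome inhibitor MG132. If the glow persists, compare reporter transcripts by qRT-PCR and step down in promoter strength.

5. If the signal is now faint, keep expression low and use a brighter molecule, such as a twelve-unit split-GFP design.

6. If the target is nuclear, add a nuclear localization signal at the N terminus. The reporter should still switch.

Limits: Overload has not been measured directly, and these expectations have a narrow basis in four-copy mNeonGreen read after one day. A different reporter, cell type, time point or stable integration may favor another promoter, so let your paired wells decide. Reporters that do not depend on degradation need a different diagnosis.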